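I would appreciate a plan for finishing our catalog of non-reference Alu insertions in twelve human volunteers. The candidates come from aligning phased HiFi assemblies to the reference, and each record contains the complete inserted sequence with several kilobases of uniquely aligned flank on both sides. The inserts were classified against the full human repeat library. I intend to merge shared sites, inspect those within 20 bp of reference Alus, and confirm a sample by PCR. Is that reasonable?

Yes. Extra masking matters when insertions are inferred from reads matching an Alu consensus. There, related 7SL sequence warrants excluding calls within 200 bp of its annotations, and ordinary pairs reaching reference Alus warrant a fragment-length pad, which long split reads can skip.

Your assemblies show each whole insertion between unique flanks, so you are not inferring anything from a partial match or mate spacing. Those masks would only cost you real sites. Merge equivalent calls, inspect the ones beside reference Alus for alignment ambiguity, and run your PCR sample as planned.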